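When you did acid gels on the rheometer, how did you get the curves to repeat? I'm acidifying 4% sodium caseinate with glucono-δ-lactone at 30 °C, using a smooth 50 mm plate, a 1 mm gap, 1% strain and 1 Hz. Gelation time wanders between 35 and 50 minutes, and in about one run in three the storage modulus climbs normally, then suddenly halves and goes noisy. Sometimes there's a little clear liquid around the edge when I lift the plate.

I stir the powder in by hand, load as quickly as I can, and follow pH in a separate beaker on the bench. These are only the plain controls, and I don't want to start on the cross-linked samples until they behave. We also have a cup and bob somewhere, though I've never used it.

The sudden drop is most likely wall slip, with the gel expelling liquid and losing its grip on the smooth plate. The wandering gelation time is probably a separate problem with GDL dispersion, timing or temperature. I'd change things in this order.

1. Find the cup and bob, which tolerates shrinkage better and dries out less. Select the geometry in the software, follow its zeroing routine, use the specified gap and fill volume, and preheat to 30 °C. Cover the sample with light oil or a solvent trap. If it still slips, use a roughened bob, a vane, or serrated upper and lower plates.
2. Hydrate the caseinate overnight in the fridge after dissolving it, then bring each portion to 30 °C and check that the starting pH matches.
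3. Weigh fresh, dry GDL for each run, since damp powder has already partly hydrolysed. Don't make a stock solution. Start the clock on addition, stir magnetically for two minutes without foaming, and begin measuring at a fixed time, such as five minutes.
4. Keep the pH sample in a 30 °C bath, taken from the same mix. GDL hydrolyses more slowly on a cooler bench, so your present readings probably lag behind the rheometer sample.
5. Keep 1 Hz and 1% strain, which is normally safe for these gels, but confirm it with an amplitude sweep at the end. If you stay with plates, use normal force control near zero once the gel forms, so the gap follows shrinkage.

Then run three controls and plot storage modulus against both time and pH, with a fixed definition of gelation such as 1 Pa. If the curves overlap only against pH, acidification still varies. If they differ on both plots, check caseinate preparation and loading. If the drop survives roughened surfaces, try less GDL, since overshooting well below pH 4.6 can weaken the gel.

I'd move on once gelation times agree within about two minutes and final moduli within about 10%.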